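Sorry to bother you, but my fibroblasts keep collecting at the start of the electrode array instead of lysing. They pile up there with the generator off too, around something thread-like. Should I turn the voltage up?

No, leave the voltage where it is. Since they collect with the power off, a stray fibre is probably trapping them, or possibly sticky DNA from broken cells.

- Check in brightfield. Lint has sharp edges, while DNA is faint and stretches with flow.
- For a fibre, switch off and gently backflush with filtered buffer, with the inlet tubing removed so it can escape. If it stays put, change chips.
- For DNA, soak with DNase I at about 100 µg/mL in buffer containing magnesium and calcium for 15 minutes. Rinse thoroughly, especially if you're collecting DNA.

Before the next run, filter buffers at 0.2 µm, pass the cells through a 40 µm strainer and keep paper wipes away from the ports. Once cells flow freely, try your usual settings again.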